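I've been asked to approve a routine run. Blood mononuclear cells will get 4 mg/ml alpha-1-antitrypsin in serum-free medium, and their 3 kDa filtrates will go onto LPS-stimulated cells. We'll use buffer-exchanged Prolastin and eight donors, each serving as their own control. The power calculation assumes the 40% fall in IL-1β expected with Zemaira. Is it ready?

Donor variability comes to mind first, but the paired design covers that. What bothers me is that the expected effect belongs to one manufacturer's product and we're using another's. A shared ingredient name leaves much uncontrolled. I remember that arteries from rats killed with one pentobarbital brand barely respond to flow, while another brand spares the response, possibly owing to different additives.

Our substitution could likewise erase the response, and I'd wrongly report a failed replication.

Here the activity goes with free Cys232 thiol, probably causally. Zemaira is purified with a reducing step and has lots. Prolastin has little, and buffer exchange won't change that, so I should expect about zero. ATP assays favour the oxidized form, but that's no guide for LPS. I'll hold the run, measure thiols in both products after exchange, pilot them within donors, and recalculate the cohort for a thiol-rich lot.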